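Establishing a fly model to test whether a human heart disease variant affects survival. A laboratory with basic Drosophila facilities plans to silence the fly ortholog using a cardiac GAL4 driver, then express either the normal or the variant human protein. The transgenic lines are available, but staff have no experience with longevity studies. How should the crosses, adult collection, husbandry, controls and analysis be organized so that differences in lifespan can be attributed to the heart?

Backcross the lines into one background for about six generations. Cross Hand-GAL4 virgins to males carrying RNAi plus normal human protein, variant protein or UAS-GFP, which equalizes GAL4 dilution. Include driver-only and UAS-only controls. The human transgenes should share an insertion site, express equally and escape the RNAi.

Rear at matched density, collect over 24 hours, allow two days' mating, then separate sexes. Keep 150 per sex and genotype, 25 per vial, at 25 °C and 60% humidity. Flip three times weekly without anesthesia, scoring blind and censoring escapes.

Compare variant with normal rescue using Kaplan-Meier curves and Cox regression clustered by vial, then repeat independently. Normal protein must rescue for the comparison to be meaningful.

Hand also expresses outside cardiomyocytes, including the wing hearts, so knockdown can damage wings, which may trap flies in food. If a pilot cross shows damage, clip both wings from every fly, controls included, on eclosion day. Confirm with tinC-GAL4, which spares the wings, and show that heart dysfunction precedes death.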